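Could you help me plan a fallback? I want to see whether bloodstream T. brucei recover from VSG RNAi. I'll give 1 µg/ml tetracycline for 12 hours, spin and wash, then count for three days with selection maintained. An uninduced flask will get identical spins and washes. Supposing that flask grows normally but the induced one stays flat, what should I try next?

Rough centrifugation is the obvious suspect, but normal growth in your identically handled flask would argue against it.

I would look instead at how much you add of something that you later need gone. A wash takes away a proportion of what is there, so starting far above the active concentration can leave you above it afterwards. Your dose is some 500 times what this arrest needs. The cells might therefore still be making double-stranded RNA in supposedly clean medium, and you would call them irreversibly arrested without ever having released them. That explanation is unproven, so treat it as something to test.

Next, try doxycycline at the lowest fully arresting dose. It sounds backwards, since doxycycline is the more stable and tighter-binding drug, but at about 300 pg/ml it arrests VSG RNAi cells completely and washes out well enough for recovery. Tetracycline can do the job at about 2 ng/ml, though reportedly less reproducibly. Dropping to 20 ng/ml would still leave a tenfold surplus.

With tetracycline-free serum, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline against your present induction, and keep the lowest that matches it in every repeat. Then redo the 12-hour pulse, wash in 20 ml and measure VSG mRNA along with growth. If carryover was the obstacle, division should resume after roughly a day, with mRNA back to normal during the third day.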